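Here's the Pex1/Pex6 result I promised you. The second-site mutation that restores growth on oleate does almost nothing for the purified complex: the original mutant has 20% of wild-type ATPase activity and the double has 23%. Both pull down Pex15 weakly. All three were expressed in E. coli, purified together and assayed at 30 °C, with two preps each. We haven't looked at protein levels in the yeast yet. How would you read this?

My best bet is that the suppressor restores folding, assembly or abundance in yeast, which equal amounts of purified complex would hide. With two preps, 20% and 23% are indistinguishable, and that activity may suffice if enough complex reaches peroxisomes.

Blot Pex1 and Pex6 in all three strains grown on oleate. If levels recover in the double, follow with a cycloheximide chase and test whether overexpressing the original mutant with its partner also rescues.

If levels match, I'd suspect better coupling of hydrolysis to substrate threading, which basal ATPase misses. Compare unfolding of the Pex15 cytosolic domain, or ubiquitinated Pex5 accumulation in cells. Improved recruitment is less likely given your pull-downs.

Nucleotide conditions during purification could also mask rescue in both assays, though that's uncertain for Pex1/Pex6. Pilot all three with and without 1 mM ADP throughout, keeping any ATP needed for assembly and matching final ADP across assays.

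Check GFP-PTS1 import too, because modest import can support growth, so the rescue may be smaller than it looks.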